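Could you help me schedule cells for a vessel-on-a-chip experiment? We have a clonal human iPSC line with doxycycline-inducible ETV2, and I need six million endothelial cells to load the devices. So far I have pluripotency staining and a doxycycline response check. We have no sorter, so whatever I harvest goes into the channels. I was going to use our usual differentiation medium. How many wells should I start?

Fix the induction conditions before counting wells. Seed 1–3 million cells per well of a six-well plate. Next day, at near confluence, rinse and begin three daily feeds of plain, insulin-free DMEM/F12 with 1 µg/mL doxycycline. Expect over 95% CD31+CD144+ cells, but fewer cells than you plated. If your usual medium is based on Advanced DMEM/F12, expect only about a third to convert. Even mTeSR leaves roughly a fifth unconverted, and adding insulin lowers purity. Pilot your clone, then divide six million by the viable double-positive cells recovered per well, rounding up.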